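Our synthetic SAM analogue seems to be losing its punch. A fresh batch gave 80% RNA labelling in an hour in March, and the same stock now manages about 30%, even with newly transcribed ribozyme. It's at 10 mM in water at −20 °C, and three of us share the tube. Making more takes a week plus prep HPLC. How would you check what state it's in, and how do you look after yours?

The stock has probably degraded through repeated thawing in unacidified water. I'd check it this way:

1. Run LC-MS against the March data, looking for adenine, thioether or selenoether cleavage products, and hydration (+18 Da) if it is propargylic. A260 alone misleads because these products also absorb.
2. If the mass is right, look for a second HPLC peak, since sulfonium centres epimerise to a usually inactive form.
3. Try labelling with three times as much cofactor, alongside any untouched March material. This may tide you over.

If enough survives, repurify it before committing to another synthesis. I'd store single-use aliquots at −80 °C and pH 2.5 to 3 in dilute formic acid, with separate supplies for each person. Thaw on ice, add the cofactor last, and check that the reaction pH holds.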